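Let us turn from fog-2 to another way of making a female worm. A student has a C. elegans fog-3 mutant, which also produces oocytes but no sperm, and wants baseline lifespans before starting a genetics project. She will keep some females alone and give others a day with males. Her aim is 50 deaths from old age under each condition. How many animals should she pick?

Start with about 125 per condition, dividing the target by 0.40, and add extras for failed matings. Her best provisional guide is fog-2, where you plan on keeping just 40–45%. You might expect virgins mainly to crawl off and dry out, but very few do, whereas over half can rupture at the vulva. One day of mating all but ends rupture, then removes about half through internal hatching. Reports conflict, and another mutation may behave differently, so she should measure both losses across a pilot cohort's entire life.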